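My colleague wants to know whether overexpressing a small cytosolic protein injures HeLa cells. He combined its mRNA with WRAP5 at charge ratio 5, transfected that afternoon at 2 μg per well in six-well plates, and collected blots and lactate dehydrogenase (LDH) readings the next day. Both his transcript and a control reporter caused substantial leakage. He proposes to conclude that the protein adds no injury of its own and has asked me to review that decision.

The conclusion is premature, because delivery damage could hide a modest effect of the protein. He has accepted that damage as fixed by the recipe, but particle age matters too. Fresh WRAP5 particles at this dose can release a fifth or more of cellular LDH. After one to three months stored already mixed at 4 °C, they can cause very little leakage and still express well. Loss of free peptide is a plausible but untested explanation. I would repeat the work as follows.

1. Try 1 μg per 2 mL well, which is usually gentle even when fresh. If that gives too little protein, formulate a month ahead, since the shortest useful wait is unknown.
2. Calculate nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ charges per peptide. With five charges and ratio 5, 2 μg needs 6 nmol.
3. Dilute peptide and mRNA to equal volumes in 5% glucose. Pipette the mRNA into the peptide, wait 30 minutes and sonicate for five minutes.
4. Store the assembled particles at 4 °C, keeping both transcripts the same age. Reserve unmixed peptide and frozen mRNA for fresh controls.
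5. Before use, check by dynamic light scattering for diameters of 50–90 nm and polydispersity around 0.4 or below. Sonicate heterogeneous preparations for five minutes.
6. Apply aged and fresh particles on one plate for four hours without serum, which would nearly abolish expression. Add serum to 10%, then measure LDH and expression at 24 hours. Use one blot, because separately normalized blots cannot establish equal potency.
7. Calculate toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). Prefer aged particles if reporter toxicity falls, ideally well below 20%, with adequate expression. If both collapse, suspect lost material.

The evidence covers one peptide, one cell line and a short reporter, so his benefit is uncertain. Once delivery is gentle, he can judge whether his protein causes more leakage than the reporter.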